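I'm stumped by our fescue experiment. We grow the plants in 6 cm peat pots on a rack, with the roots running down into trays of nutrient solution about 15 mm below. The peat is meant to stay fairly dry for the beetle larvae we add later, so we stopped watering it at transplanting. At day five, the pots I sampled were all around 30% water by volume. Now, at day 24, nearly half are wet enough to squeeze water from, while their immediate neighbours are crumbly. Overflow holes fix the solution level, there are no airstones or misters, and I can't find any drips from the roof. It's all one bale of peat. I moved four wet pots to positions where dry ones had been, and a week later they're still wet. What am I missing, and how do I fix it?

My best bet is that the roots are acting as wicks. A bundle of roots holds water between its strands and can easily lift it 15 mm into peat, whereas a few separate roots carry very little. That would explain why the wetness appeared only after the roots grew down, differs between neighbours and travels with the pot. Peat also repels water once dry, which sharpens the split.

The next possibility is direct contact, where a softened base has sagged or a strip of pot hangs into the solution. Look along the gap with a torch, then trim or support anything touching. While you're there, compare the roots. I'd expect thick, glistening ropes under the wet pots.

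To confirm it, weigh six wet pots and raise three until the gap is 40 to 50 mm, keeping their root tips submerged. Reweigh daily for three or four days, letting the roots drip for the same time each day. If only the raised pots steadily lose weight, the water is coming from below.

If that works, widen the gap throughout by raising the rack or lowering the overflows, in stages if some roots are short. Treat 50 mm as a starting point, since thick bundles may wick further, and gently spread those over coarse plastic mesh. Ventilate the gap so the root surfaces dry, but watch for wilting. If wicking persists, use rigid mesh-bottomed pots next time, with about 20 mm of coarse plastic beads under the peat as a capillary break. Retain the peat and larvae with plastic screen, since fabric can wick.

Before adding larvae, let the wet pots dry down and slowly rewet the crumbly ones, which may now be too dry for them. Hold them all at a target weight, checked against oven-dried peat from spare pots as the plants grow. Record which ones were soaked and spread them evenly across treatments, because their roots and fungal growth may differ even after drying.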